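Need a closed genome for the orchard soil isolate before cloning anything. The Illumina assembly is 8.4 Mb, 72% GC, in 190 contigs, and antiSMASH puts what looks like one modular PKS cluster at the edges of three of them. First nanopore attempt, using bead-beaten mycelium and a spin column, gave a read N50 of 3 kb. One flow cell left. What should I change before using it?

Change the extraction, since bead beating and the column almost certainly sheared your DNA. Aim for a read N50 above 20 kb to span the PKS repeats.

1. Harvest young mycelium, at 24 to 48 hours, from tryptic soy broth with 0.5% glycine to ease lysis.
2. Digest with 2 to 5 mg/mL lysozyme plus RNase A at 37 °C for 30 to 60 minutes, then 1% SDS and 0.5 mg/mL proteinase K at 55 °C for two hours.
3. Add NaCl to about 1.25 M, extract gently with chloroform, and spool from 0.6 volumes of isopropanol. Wash in 70% ethanol and dissolve overnight, using wide-bore tips throughout. A gravity-flow genomic column is a good alternative for dirty preps.
4. Remove short fragments by size-selective precipitation.
5. Proceed only with DNA mostly above 40 kb, A260/280 near 1.8, A260/230 around 2.0 or higher, and similar Qubit and NanoDrop readings.
6. Use the ligation kit with Long Fragment Buffer. Check lengths in the first hour, and stop and wash the cell if they disappoint.

Collect 50 to 100 times coverage, basecall in super-accuracy mode, assemble with Flye, and polish with your Illumina reads using Polypolish. If this is a Streptomyces, expect a linear chromosome with terminal inverted repeats, so don't force it to circularize.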